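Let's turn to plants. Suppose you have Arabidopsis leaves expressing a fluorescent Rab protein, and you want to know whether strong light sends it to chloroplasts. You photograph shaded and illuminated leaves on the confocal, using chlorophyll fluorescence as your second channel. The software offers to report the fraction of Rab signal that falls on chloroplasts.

Think about what that button counts. Rabs ride on vesicles, and a vesicle parked beside a chloroplast contributes almost nothing. You could repeat the experiment all year and keep missing real accumulation. Divide by a background ring, and those vesicles might even make your number fall.

So run a line across the chloroplasts in each lighting condition. Do the two colors peak together? Then overlap will do. If they peak apart, measure nearness in both groups.

Apply median and top-hat filters, threshold, and move a square across the masks. Call its chloroplast area m, its Rab area p, and the area covered by either u. Calculate min(m/p, p/m) × (m + p)/(2u), and average the squares containing both colors. Settle the square's size on pilot leaves, then compare independent experiments.

Remember that chloroplasts move in strong light, so check vesicle distances against randomly placed spots in the same cytoplasm. This index has had little testing, and those distances may serve you equally well. Neither measurement proves that the membranes touch.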